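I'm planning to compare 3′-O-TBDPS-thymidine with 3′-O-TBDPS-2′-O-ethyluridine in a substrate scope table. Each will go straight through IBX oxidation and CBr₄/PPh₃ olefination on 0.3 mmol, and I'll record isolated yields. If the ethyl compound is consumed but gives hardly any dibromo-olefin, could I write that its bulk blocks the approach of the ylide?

Not from that result. You would be blaming the second step without knowing that the intermediate survived to reach it. A substituent can also act by changing conformation, so that a molecule reacts with itself before any reagent arrives.

The related 2′-O-methyl and 2′-fluoro uridines both give polar dead-end material under your conditions, possibly through reaction of uracil with the aldehyde. Your ethyl compound may do likewise, in which case your steric claim would mislead readers.

Benzoylating N3 gives those two about 50–55% with the 2′-group untouched, so test that here. Mask the 5′-hydroxyl with dimethoxytrityl, apply benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine, detritylate, and repeat the sequence. A restored yield would implicate the unprotected base without proving a mechanism. Run that pilot before writing any explanation under your table.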